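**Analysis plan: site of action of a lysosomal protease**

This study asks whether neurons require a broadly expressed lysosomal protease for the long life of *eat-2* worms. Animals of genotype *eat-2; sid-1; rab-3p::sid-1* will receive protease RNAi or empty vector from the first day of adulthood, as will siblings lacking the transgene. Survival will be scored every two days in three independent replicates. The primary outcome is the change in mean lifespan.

Shortened survival alone will be attributed to "transgene-expressing cells, possibly including the aging intestine." Intestinal *rab-3* activity can emerge around adult day 5, and nontransgenic siblings cannot expose it. Because onset may differ between constructs, we will measure fluorescent reporter silencing in neurons and other tissues of our strain on days 1, 5, 10 and 15. We will also assay lifespan after intestinal knockdown using *nhx-2p::rde-1* rescue. A comparable reduction will leave neurons, intestine or both as candidates. We will name neurons only if silencing remains confined to them or independent evidence excludes the alternatives.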